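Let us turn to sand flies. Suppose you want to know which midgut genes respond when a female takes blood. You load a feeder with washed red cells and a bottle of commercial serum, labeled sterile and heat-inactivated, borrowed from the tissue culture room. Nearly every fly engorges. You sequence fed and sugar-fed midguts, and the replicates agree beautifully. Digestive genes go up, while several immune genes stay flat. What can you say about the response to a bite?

A hasty report would call those immune genes unresponsive to blood, although the flies only met altered blood. Heating serum is itself a treatment. It disables components such as complement, and in Aedes albopictus it can shift hundreds of genes. Whether sand flies behave similarly needs checking. So divide fresh serum from each donor, heat half at 56°C for 30 minutes, and mix each portion 1:1 with the same red cells. Feed both alongside sugar. Unheated versus sugar addresses your question, and unheated versus heated reveals what heating changed. Tight replicates cannot supply that missing group.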